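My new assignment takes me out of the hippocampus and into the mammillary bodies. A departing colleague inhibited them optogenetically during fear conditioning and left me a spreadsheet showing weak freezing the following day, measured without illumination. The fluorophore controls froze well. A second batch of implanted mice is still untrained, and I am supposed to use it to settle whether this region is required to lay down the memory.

What would a straight replication tell me? Weak freezing would still fit two explanations: nothing was stored, or retrieval now depends on the inhibited state. The second can happen with hippocampal somatostatin cells, where silencing again uncovers the fear. Repeating mammillary silencing can restore freezing too.

Where I test matters most. Somatostatin silencing can work in a novel context, but the support for mammillary silencing concerns the training context. A novel box alone could give me a false negative. The literature is uneven, so I have to try both.

First, I screen the untrained mice with three minutes of laser off and three of laser on, looking for freezing caused by inhibition itself. Then I condition them, including an opsin group that gets shocks without illumination.

Roughly 24 hours later, I tether each mouse and record two minutes off, three on, and two off, with no shock. Fibers, wavelength, and power stay as in training so that I reach the same cells. Every mouse does this in the familiar box and an unmistakably different one, with the order counterbalanced. I finish with laser-off recall in the familiar box.

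For each session, I take illuminated percent freezing minus that of the first two minutes and compare the difference with fluorophore mice given identical shocks and light. I inspect onset and reversal in 30-second bins. The group trained without illumination should stay flat.

Reversible freezing that depends on pairing, in either box, would show that fear was stored, possibly with inhibition serving as the cue. If it appears only in the familiar box, retrieval probably needs state and place together. A flat trace there is harder to read, since natural recall can conceal a rise and inhibition can suppress recall. Even poor recall everywhere, with confirmed inhibition and successful controls, would only suggest a formation or consolidation deficit.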